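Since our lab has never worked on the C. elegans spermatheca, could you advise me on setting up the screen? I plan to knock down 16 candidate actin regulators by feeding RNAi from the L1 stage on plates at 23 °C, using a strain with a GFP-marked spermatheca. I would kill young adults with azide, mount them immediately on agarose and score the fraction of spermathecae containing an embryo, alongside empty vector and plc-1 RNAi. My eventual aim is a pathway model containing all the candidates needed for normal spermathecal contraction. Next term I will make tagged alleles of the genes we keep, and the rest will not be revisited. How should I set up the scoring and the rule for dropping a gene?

Your assay should find knockdowns that trap embryos as plc-1 does. Since dropped genes are gone for good, though, what matters is whether a needed gene could score as normal.

Azide is unlikely to hide strong trapping, because you mount immediately and treat the controls alike. Feeding from L1 bypasses embryonic lethality, and the GFP lets you recognise a malformed spermatheca.

The snapshot itself is more troublesome. Occupancy reflects both how often oocytes enter and how long they stay. Actin regulators also act in the sheath and germline, so a knockdown could reduce ovulation while slowing exit, leaving occupancy normal or low. Overly fast or uncoordinated contraction could also go unnoticed. Watching transits separates these possibilities, and is feasible for 16 genes.

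Incomplete knockdown also remains possible. Your plc-1 control shows that feeding works, but not that each target is depleted, and filming cannot fix that. A normal RNAi result is therefore too weak to exclude a gene from a model meant to be complete.

I would use occupancy to rank genes, but never by itself to drop one. Score about 30 stage-matched animals per clone, blind, on each of three days, treating the animal as the unit. Record each spermatheca as empty, occupied, fragment-containing or malformed, and note whether oocytes and uterine embryos are present. Keep genes that reproducibly differ from empty vector in either direction, confirming a transit defect before tagging those with low occupancy or abnormal gonads.

Before dropping any of the others, take two precautions. First, film about ten ovulations in separate live animals, immobilised without azide, measuring entry, dwell time and exit. If oocytes never enter, contraction is untested and the gene stays unresolved. Second, where transit is normal, require either evidence of depletion in the spermatheca or normal transit in a loss-of-function mutant. Drop only genes that pass both checks.

I am fairly confident that you will catch the strong exit defects on the first pass. I cannot predict how many others the snapshot would miss, but even one would leave a lasting gap in your pathway.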